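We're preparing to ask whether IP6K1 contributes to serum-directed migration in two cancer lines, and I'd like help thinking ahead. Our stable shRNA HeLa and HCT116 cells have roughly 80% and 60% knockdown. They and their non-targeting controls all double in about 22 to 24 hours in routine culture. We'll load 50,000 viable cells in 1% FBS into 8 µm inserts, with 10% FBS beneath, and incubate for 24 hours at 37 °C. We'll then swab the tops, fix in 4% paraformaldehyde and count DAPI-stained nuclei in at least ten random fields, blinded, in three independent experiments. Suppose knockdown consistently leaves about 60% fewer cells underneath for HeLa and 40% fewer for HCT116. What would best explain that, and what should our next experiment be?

Let's write down what sets the count underneath: how many cells we load, how many cross, and how much they divide or die along the way. We load equal viable numbers, so division is the first alternative to size up, especially as the assay lasts about one cell cycle.

If controls double in 22 hours and knockdowns in 24, they expand 2.13-fold and 2-fold, a gap of about 6%. To get 40% fewer cells from growth alone, we would need knockdowns to lose about three quarters of a doubling. Even complete arrest against normally dividing controls gives only about 50% fewer, short of the HeLa result. Low serum could expose a difference that routine culture hides, but it would need to be drastic, and serum from below reaches the cells during the assay. Proliferation is therefore an unlikely explanation.

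Next we ask whether the hairpin acts through IP6K1. A larger effect with deeper knockdown is encouraging, although two different cell lines do not make a dose-response curve, and a shared hairpin would carry its off-targets into both. A non-targeting control cannot exclude those, so this is the uncertainty worth our next experiment.

Our best explanation is that IP6K1 depletion really does reduce migration towards serum in both lines. We should next re-express shRNA-resistant IP6K1 at near-endogenous levels, alongside a kinase-dead version and empty vector, and repeat the same assay. Wild-type rescue would establish specificity, and failure of equally expressed kinase-dead protein to rescue would implicate inositol pyrophosphate synthesis. Rescue by both would point to a non-catalytic role. We can add inserts with equal serum on both sides to begin separating general motility from directional sensing, and count a parallel plate at 24 hours to confirm comparable cell numbers.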